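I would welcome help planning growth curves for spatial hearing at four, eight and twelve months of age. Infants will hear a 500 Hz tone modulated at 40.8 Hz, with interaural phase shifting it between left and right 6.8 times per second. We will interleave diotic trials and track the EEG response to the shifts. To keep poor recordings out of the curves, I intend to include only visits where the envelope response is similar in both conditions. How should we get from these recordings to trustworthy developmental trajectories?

Your recordings will contain two periodic responses. The envelope drives an auditory steady-state response (ASSR) at the modulation rate, and the shifts drive a response at 6.8 Hz and its multiples. Although both conditions share an envelope, switching makes the measured 40.8 Hz ASSR larger on average in mostly older adults, using your carrier, ±90° shifts and a right-mastoid electrode. At 81.6 Hz, no difference is detectable.

I would not assume that babies show the same size or even sign of difference. But should a gap exist and change with age, your rule would remove good visits unevenly and bend the curves. Settle inclusion before modeling growth.

1. Make 81.6 Hz your intended modulation rate, keeping the shifts at 6.8 Hz. This is the most important change. In adults it also enlarges the switching response without measurably improving its signal-to-noise ratio, so allow just as much recording time.

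2. Pilot interleaved conditions at each age, keeping sleep state as consistent as you can. Include 40.8 Hz if you want a fallback. Require an ASSR well above noise, bearing in mind that infant 40 Hz responses are often weak.

3. Compare conditions in the ASSR bin and at the neighboring multiples of the switch rate: 74.8 and 88.4 Hz, or 34.0 and 47.6 Hz for the fallback.

4. Compare noise in nearby bins between those multiples, and compare artifact rejection rates. When both match, do not exclude a visit merely because one ASSR is larger.

5. If you end up needing 40.8 Hz, I would initially screen visits on noise and rejection rates, and read envelope encoding from the diotic trials.

6. Fix one modulation rate and one inclusion rule for all ages. Then model the 6.8 Hz amplitude against age, accounting for repeated visits by each infant.

Build the pilot around 81.6 Hz, and commit the cohort to it if the ASSRs are clear and comparable at all three ages.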